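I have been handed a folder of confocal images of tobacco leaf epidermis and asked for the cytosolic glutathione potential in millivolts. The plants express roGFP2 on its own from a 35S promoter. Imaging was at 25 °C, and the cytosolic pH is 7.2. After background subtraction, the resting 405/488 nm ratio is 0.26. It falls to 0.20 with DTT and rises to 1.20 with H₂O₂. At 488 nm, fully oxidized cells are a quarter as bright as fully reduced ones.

The usual approach is to put the customary midpoint of −280 mV into the Nernst equation, and its flaw is that this number gets carried over to constructs it does not describe. Glutaredoxin attached to the N-terminus of roGFP2 can make the midpoint roughly 10 mV more negative. Although the enzyme is a catalyst, tethering it alters the sensor protein. The evidence for that is limited, but with such a fusion I would titrate it beside the free protein or use −290 mV.

These plants make roGFP2 with nothing attached. Their own glutaredoxins couple it to glutathione as separate molecules, which affects only how quickly it equilibrates. The customary value therefore applies, and I can go ahead.

First, I check that the sensor suits the compartment. Its midpoint should be within about 30 mV of the expected potential, which is reasonable for normal cytosol once pH is allowed for.

Second, I confirm the calibration. The backgrounds have been subtracted, and both endpoints come from cells. The factor k, oxidized intensity over reduced intensity at 488 nm, is 0.25.

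Third, I turn the ratio into a degree of oxidation:

OxD = (R − Rred)/[k(Rox − R) + (R − Rred)] = 0.06/(0.25 × 0.94 + 0.06) ≈ 0.203.

That is inside the usable window of roughly 10–90%, so I do not need a second sensor.

Fourth, I calculate the potential at 25 °C:

E = −280 + 12.85 ln(0.203/0.797) ≈ −297.6 mV.

Fifth, I correct for pH by subtracting 59.16 × (7.2 − 7), or 11.8 mV, which brings me to about −309 mV.

I will report −309 mV and state that it comes from free roGFP2, with a midpoint of −280 mV at pH 7.0 and a cytosolic pH of 7.2. This construct needs no further adjustment.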